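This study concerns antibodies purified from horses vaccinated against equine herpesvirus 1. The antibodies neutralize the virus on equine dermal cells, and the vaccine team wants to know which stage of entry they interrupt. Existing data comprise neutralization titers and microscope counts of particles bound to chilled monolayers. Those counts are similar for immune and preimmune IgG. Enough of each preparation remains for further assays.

No stage will be assigned from the chilled monolayers alone. They may reflect initial tethering and miss a loss of firmer binding at body temperature.

The primary endpoint will be particle retention at 37°C. Virus pretreated with each IgG will be applied to warm cells for 20 minutes, followed by 100 minutes in medium containing that IgG. Surface and internal particles will be counted together. The same mixtures will supply cold binding and infectivity measurements.

Penetration will be a separate endpoint, defined as the share of labeled capsids with no envelope signal.

We will calculate immune-to-preimmune ratios for particles per cell (A) and penetrated share (P). With cold binding intact, reduced A will be read as probable impairment of stable attachment. A penetration block alone will be proposed only if A is near one and P is reduced. Relative infection far below A × P will be reported as partly unexplained.

Support for this design is limited and comes from cytomegalovirus. An early time course will therefore test the timings and look for particle degradation.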